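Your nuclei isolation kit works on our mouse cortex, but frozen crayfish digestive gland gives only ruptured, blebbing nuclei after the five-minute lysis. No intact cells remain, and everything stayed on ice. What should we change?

Try skipping the lysis buffer and incubation first. Blebbing with no intact cells left points to over-lysis. Freezing and thawing can already free digestive gland nuclei, so detergent attacks them directly.

Thaw 10 to 20 mg directly in 1 mL of ice-cold 75 mM NaCl, 5 mM Tris pH 7.5, 0.5 mM CaCl2, 11 mM MgCl2 and 0.01% BSA. Mince for one minute, pipette for another, filter at 40 then 20 µm and wash with RNase inhibitor present. This suits frozen shrimp hepatopancreas, so confirm it in crayfish with DAPI.

- Only if nuclei remain trapped in tissue, compare quarter and half-strength lysis buffer, diluted in a matching detergent-free buffer. Check drops at 30 seconds, one minute and two minutes, using only a few gentle pestle strokes. Stop with excess cold wash buffer as soon as most nuclei are free.
- If nuclei look good initially but deteriorate after washing, suspect digestive enzymes and the gland's own surfactants, which ice only slows. Increase the buffer volume, add EDTA-free protease inhibitors, and wash promptly. Inhibitors won't prevent detergent damage.
- If they swell immediately, try doubling the salts or adding 250 mM sucrose for osmotic support.
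- If damage appears only after pelleting, spin at 300 to 500 g for five minutes and resuspend with wide-bore tips.

If even gently handled, detergent-free nuclei are ruptured, check RNA integrity and try fresh or more rapidly frozen gland, because it digests itself quickly after death. Fresh tissue may still need detergent.

Choose the mildest condition that gives smooth nuclei still intact after 30 minutes on ice.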